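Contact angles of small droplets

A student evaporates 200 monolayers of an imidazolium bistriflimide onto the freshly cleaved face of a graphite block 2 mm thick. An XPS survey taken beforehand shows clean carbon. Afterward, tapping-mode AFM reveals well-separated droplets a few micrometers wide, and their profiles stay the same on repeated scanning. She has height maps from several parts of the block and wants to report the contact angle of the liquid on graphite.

Fit a spherical cap to each droplet, taking the surrounding terrace as the baseline. Level the image with the droplets masked out, read the cap height H and base radius a, and calculate θ = 2 arctan(H/a). Choose round droplets away from cleavage steps, which can pin the contact line. Repeat across the block, and report the mean angle, its spread, the range of droplet sizes, and the dose.

The identity of the solid would be in doubt if the carbon were a thin evaporated coating on a support such as indium tin oxide. An ionic liquid can displace or lift such a coating at doses like this one, leaving droplets on the support even though XPS showed full coverage beforehand. Those samples need to be inspected for openings after deposition.

Here the specimen is graphite throughout its 2 mm thickness. It has no coating to lift and no second material to uncover, so the usual analysis is sound. The student can report her result as the contact angle on cleaved graphite under her deposition and imaging conditions.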